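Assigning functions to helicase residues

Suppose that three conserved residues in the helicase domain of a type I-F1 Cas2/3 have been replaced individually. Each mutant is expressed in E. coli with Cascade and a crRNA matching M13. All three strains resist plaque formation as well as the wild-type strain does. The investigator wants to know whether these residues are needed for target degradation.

Equal protection does not establish activity, because Cascade can block M13 without Cas2/3. Test a Cascade-only strain to check this. To assess degradation, transform every strain separately with a multicopy plasmid bearing a fully matched protospacer and PAM, and with a non-target plasmid. Plate with inducer, selecting all plasmids, and divide non-target by target colonies per microgram. Cascade alone interferes partly here too, so only the excess above its score belongs to Cas2/3. Across at least three independent experiments, wild type must exceed that baseline well beyond scatter before mutants can be judged.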